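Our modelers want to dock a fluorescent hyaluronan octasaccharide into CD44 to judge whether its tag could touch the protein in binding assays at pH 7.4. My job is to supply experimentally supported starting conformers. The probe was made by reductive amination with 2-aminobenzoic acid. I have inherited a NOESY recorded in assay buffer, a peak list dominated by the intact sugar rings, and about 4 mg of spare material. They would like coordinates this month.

Where the tag can reach depends on the linker, so I first need to see whether that list contains restraints from both the aniline NH and the opened GlcNAc amide NH. At pH 7.4 the aniline proton may be exchanging too quickly, probably through protonation. If I read absent NOEs as freedom of movement, the docking could produce contacts that merely reflect missing data.

Generic exchange rates would have me stop near pH 8 to save the amide, but it can still give restraints above 9. I will aim for 9.4, remembering that this value has support from just one compound. Using 95% H2O and the NOESY temperature, I will take 1D spectra between pH 6 and 10, crowding the points above 8.5, and rerun the NOESY where the fainter linker NH is clearest.

Next I must show that the result applies to the assay. I will assign proton and carbon shifts at the selected pH and at 6. If they barely differ, I can hand over an ensemble fitted to linker NOEs and three-bond couplings. If they differ substantially, I must warn the modelers that it may not hold at 7.4.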